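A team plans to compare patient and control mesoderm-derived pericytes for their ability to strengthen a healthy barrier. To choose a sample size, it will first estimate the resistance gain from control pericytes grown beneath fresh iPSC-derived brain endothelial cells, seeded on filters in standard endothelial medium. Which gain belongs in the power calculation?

Plate every pilot group with 10 µM Y-27632, a ROCK inhibitor, for the first 24 hours. The gain is co-culture peak minus monoculture peak. If treated monocultures peak at P, untreated ones reach about P/2. Pericytes return these to P, probably by repairing plating stress, yielding a gain near P/2. In treated cells, the gain is undetectable. Required sample size scales as 1/gain², so the untreated estimate would make the study look deceptively cheap. Use the treated gain, and if it is indistinguishable from zero, reconsider the endpoint before sizing the study.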